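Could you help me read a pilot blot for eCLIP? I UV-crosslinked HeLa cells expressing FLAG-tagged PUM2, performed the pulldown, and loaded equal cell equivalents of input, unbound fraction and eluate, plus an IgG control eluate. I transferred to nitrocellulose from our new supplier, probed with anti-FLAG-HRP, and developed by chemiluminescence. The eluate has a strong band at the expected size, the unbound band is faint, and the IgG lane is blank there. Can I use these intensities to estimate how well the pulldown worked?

Yes, ordinary densitometry will do. A change of nitrocellulose can complicate a CLIP image when the label is on the RNA, because some products retain non-crosslinked RNA that then adds to the signal. You probed with anti-FLAG-HRP, so your bands report tagged protein. Any RNA on the sheet is invisible to that antibody, and this estimate needs no unirradiated lane or second membrane.

1. Choose an exposure in which none of the bands is saturated.
2. Draw equal boxes around the PUM2 position in every lane and subtract the nearby background.
3. Divide eluate by input to estimate the fraction recovered. You loaded equal cell equivalents, so no loading correction is required.
4. Calculate 1 − (unbound / input) to estimate the fraction removed from the lysate. This may exceed recovery if protein was lost in washes or stayed on the beads.

For a firmer number, include a dilution series of input to confirm a linear response. A strong band of the right size, a depleted unbound fraction and a blank IgG lane indicate a successful pulldown, so carry on with these conditions.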